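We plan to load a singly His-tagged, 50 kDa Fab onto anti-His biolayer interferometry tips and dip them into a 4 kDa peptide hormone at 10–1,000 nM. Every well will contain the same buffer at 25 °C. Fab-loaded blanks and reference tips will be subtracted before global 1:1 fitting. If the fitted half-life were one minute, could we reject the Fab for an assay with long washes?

Buffer mismatch is the usual worry, but these wells all match. More important is that the measurement rests on a reversibly held layer. If such a layer comes away during treatment, its departure is scored as the process under study. Cancer cells, for instance, can tear a gelatin coating, probably by pulling, and the holes get counted as digestion.

Here, departing Fab would count as dissociating hormone, shortening the half-life and perhaps condemning a useful antibody. On anti-His surface plasmon resonance chips, antigen binding can apparently release Fab, which antigen-free blanks cannot correct. On tips this is only a suspicion.

Before rejecting the Fab, exclude reference binding and look for sagging association or negative tails that grow with concentration. If they appear, fit the phases separately. Cut association before the downturn and obtain ka from the slope of observed rate against concentration. Obtain kd, and hence the half-life, from an exponential whose offset may fall below zero.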